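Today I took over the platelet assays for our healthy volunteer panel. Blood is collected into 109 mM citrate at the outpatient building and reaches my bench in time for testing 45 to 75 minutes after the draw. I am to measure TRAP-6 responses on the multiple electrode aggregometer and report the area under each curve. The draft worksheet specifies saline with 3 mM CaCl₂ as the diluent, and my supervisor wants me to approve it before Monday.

Is there any reason to leave the calcium out? There would be if I were testing about five minutes after collection. In blood that fresh, the TRAP response with calcium is depressed by around 30%, whereas plain saline already gives its full response and seems to be the better choice.

My samples, though, will be at least 45 minutes old. The whole range sits within the 30–120 minute window in which calcium helps, so the early depression does not apply. The usual reasoning holds: citrate has bound calcium, and restoring some gives stronger aggregation. I will approve the worksheet as written.

For each test, I will combine 300 µL of blood with 300 µL of warm 154 mM NaCl containing 3 mM CaCl₂. After three minutes at 37 °C, I will add 20 µL of 1 mM TRAP-6, giving 32 µM, and collect the area under the curve over six minutes. Draw and test times will go on the worksheet as usual. These samples need no extra rest and no change of diluent.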